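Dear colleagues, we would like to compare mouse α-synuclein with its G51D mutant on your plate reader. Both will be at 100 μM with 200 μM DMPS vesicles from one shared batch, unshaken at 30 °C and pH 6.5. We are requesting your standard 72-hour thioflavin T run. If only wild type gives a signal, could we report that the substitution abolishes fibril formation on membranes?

Thank you for the details. Variation between vesicle preparations would be most people's first objection, but your shared batch removes it. My concern is with inferring "abolishes" from a slot sized for an unimpaired sample, since postponement and failure give identical readings at first. Electrophysiologists meet this when a blocker takes over an hour to act in thick tissue, probably partly through slow penetration, and susceptible neurons get scored as resistant. Your mutant could be misjudged at 72 hours just as those neurons are, exaggerating the substitution's effect.

Human G51D on DMPS can show nothing for about 200 hours and then surpass wild type's signal fiftyfold. I can only suspect this of the mouse protein, so please request a pilot of at least 400 hours, with room for 600. We will hold wild type under 1% of detector range. Supply extra wells for circular dichroism and electron microscopy every 200 hours, because unchanging fluorescence need not mean unchanging structure. We can then size later bookings by the last transition we see.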